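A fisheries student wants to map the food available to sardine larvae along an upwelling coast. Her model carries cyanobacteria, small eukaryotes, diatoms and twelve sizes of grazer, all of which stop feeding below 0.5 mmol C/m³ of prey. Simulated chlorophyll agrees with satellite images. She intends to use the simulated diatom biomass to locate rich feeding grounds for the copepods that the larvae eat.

Modeled diatom biomass arises from nutrient competition and size-selective grazing.

**Does matching chlorophyll validate her map?** No. A realistic total can hide cyanobacterial dominance and scarce diatoms, even inshore.

**Which setting deserves attention first?** The common feeding cutoff does, because it probably overprotects tiny cells that already compete best for nutrients.

**What should she change?** She should give each grazer a threshold of 0.012·V^0.27 mmol C/m³, where V is its volume in µm³, and calculate feeding from preference-weighted prey above that. This scaling is provisional, so she should check both versions against measured group biomass.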